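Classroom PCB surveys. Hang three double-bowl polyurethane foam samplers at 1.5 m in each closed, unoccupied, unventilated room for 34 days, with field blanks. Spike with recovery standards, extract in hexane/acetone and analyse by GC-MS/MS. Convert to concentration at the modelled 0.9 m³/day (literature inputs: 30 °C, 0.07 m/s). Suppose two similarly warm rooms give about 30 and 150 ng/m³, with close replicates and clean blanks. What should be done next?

Your concentrations rest on a modelled volume of about 31 m³ per sampler, so I'd first ask how far a pumped sampler might disagree. Air in a closed room could move more slowly than 0.07 m/s, lowering uptake and making you underestimate, and close replicates wouldn't show that. But uptake varies roughly with the square root of air speed, and 0.9 m³/day is a reasonable indoor rate for these housings. My rough allowance would be tens of percent, up to twofold. Erasing a fivefold contrast would take something like a 25-fold difference in air speed, which is implausible between similarly warm, closed rooms.

The lightest congeners could also start approaching equilibrium with the foam over 34 days in the warmth. That would understate them somewhat in both rooms, but most PCBs should remain near linear uptake, so it won't change the ranking.

I'd accept the results as sound screening estimates and start looking for sources in the 150 ng/m³ room. Compare the congener profiles and the building and renovation histories, inspect for old light ballasts, caulk, sealants and coatings, and test suspect materials or their emissions so that removal can be targeted. The 30 ng/m³ room is a lower priority, though it may have a weaker source of its own. Since these values describe closed rooms, measure under normal occupancy and ventilation before judging pupils' exposure against the age-appropriate guideline. Pumped sampling is useful if that comparison is close, but the source search needn't wait for it.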